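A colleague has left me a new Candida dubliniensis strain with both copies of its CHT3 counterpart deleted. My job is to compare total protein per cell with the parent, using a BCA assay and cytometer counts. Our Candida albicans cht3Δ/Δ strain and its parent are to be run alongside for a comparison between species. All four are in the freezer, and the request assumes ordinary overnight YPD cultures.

I know the C. albicans mutant forms clusters in YPD broth, so event counts would be too low and protein per cell too high. The new mutant might do likewise. In C. albicans the defect is conditional and appears absent on Winge agar at 30°C, although the evidence is sparse. For C. dubliniensis I must treat this as untested.

I will put all four strains on Winge plates containing 0.2% glucose, 0.3% yeast extract and 2% agar (w/v). They will grow at 30°C for 24 hours, then for 14 hours after restreaking on fresh plates. I will wash them directly off into PBS, pellet and resuspend them, and skip broth altogether.

Before using the cytometer, I will view a few hundred particles from each, watch for filaments, and work out cell bodies per particle. Broth-grown C. albicans mutant will show me what clustering looks like. Where a mutant matches its parent, with mostly lone or budding cells, I can compare event counts. Otherwise I will count cell bodies by microscopy. I will label all values with medium and culture age.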